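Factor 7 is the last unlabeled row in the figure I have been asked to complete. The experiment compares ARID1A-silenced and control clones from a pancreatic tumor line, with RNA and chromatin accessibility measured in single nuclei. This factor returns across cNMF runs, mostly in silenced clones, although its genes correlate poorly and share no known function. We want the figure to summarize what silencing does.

Most people would try another pathway database, then discard the row. That could erase a real response in which cells become different from one another. I'll instead generate comparison factors by shuffling each gene across cells and rerunning NMF. A variability axis should have less similar top cells than those factors, and a stronger positive correlation between clone usage and spread around the clone's centroid. I'll also require robustness to depth matching and support from accessibility entropy. Those behaviors are what I'd seek in a repeat experiment, even if the leading genes changed.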